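Does keeping a drug present keep it effective? In zebrafish larvae bathed in flavopiridol, phosphorylation of the inhibited kinase's target can return within days despite daily dosing, possibly through feedback. Genes that first fell may then rise, so a late sample points the wrong way.

In infected cultures, a drug that neutralises acidic compartments can spare final virus yield when supplied throughout, yet depress it when introduced during rapid replication. The cells may compensate, though this is unproven. In each case, the measured effect depends on how long treatment has run.

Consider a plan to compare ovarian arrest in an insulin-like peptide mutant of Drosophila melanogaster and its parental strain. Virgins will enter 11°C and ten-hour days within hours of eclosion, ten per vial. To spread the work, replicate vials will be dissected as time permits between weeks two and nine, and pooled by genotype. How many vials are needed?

Pooling assumes that the response holds steady throughout exposure, whereas sustained challenges often lose force. Cold takes the place of the drugs here, and renewed yolk that of recovered phosphorylation or yield. Late vials will make the parental arrest look weak, and unequal dissection dates could create or conceal a genotype difference. More vials would not remove that bias.

The curve also has an early feature that fading cannot predict. Roughly half of wild-type females have yolk at one to two weeks, few do near three, and about half do again at six to nine without rewarming. Deep arrest is a temporary interval to be found in each strain, and insulin-like peptide mutants can remain arrested longer.

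Replicate within fixed times, therefore. Assign four vials per genotype to each of weeks 0, 1, 2, 3, 4, 6 and 9, making 28 per genotype. Forty females give a 95% margin of about 15 points near 50%, before variation between vials. Compare the minima for depth and the late samples for maintenance.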